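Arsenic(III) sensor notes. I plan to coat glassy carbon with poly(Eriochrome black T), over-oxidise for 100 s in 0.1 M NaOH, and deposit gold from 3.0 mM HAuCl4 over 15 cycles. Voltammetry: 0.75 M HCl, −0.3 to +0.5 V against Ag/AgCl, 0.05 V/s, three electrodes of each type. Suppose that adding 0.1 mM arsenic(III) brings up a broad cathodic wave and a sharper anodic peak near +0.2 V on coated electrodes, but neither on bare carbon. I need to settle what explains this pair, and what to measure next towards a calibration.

Let's start with what changes when arsenic goes in. On gold in acid, As(III) takes three electrons to deposit as As(0), a sluggish step that gives a broad wave. The return sweep strips that finite surface layer, giving a sharper peak, typically around +0.1 to +0.2 V. Bare carbon deposits arsenic poorly in this window, so its silence fits.

Could the coating be supplying the peak? Chloride does make gold easier to oxidise, but appreciable dissolution needs roughly +0.8 V or more, some 0.3 V beyond our limit and 0.6 V beyond the peak. The polymer may have quinone-like redox activity, but that would already be present in acid alone. Our pair appears when arsenic is added, so neither is a convincing explanation.

Next, what else separates coated from bare electrodes? We have changed the polymer, the alkaline treatment and the gold together. That leaves the arsenic assignment intact, but we cannot credit the polymer with any improvement. Gold alone would probably give the same pair, and we would need gold-only and polymer-only electrodes to apportion the benefit.

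So we can read this as As(III) deposition and As(0) stripping on the gold. Next we hold at about −0.3 V for increasing times, expecting the anodic peak to grow and eventually level off. Then we fix the deposition, perhaps at 60–120 s with constant stirring, and record square-wave or differential-pulse stripping in 0.75 M HCl for a blank and fresh As(III) standards. Our 0.1 mM is 7.5 mg/L and may saturate the gold during preconcentration, so we should start around 0.05–5 µM and find the linear range. We clean near +0.5 V between runs, check that the blank returns, and calibrate each electrode separately, since differences in gold area will not cancel between them.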